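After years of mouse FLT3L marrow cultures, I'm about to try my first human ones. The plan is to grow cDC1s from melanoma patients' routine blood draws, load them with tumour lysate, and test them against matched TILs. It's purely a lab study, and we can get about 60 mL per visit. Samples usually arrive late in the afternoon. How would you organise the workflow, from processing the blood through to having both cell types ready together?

I'd freeze PBMCs on arrival, bank the TILs separately, and grow cDC1s from CD34+ cells in scheduled batches. Unlike mouse marrow, blood won't give useful numbers with FLT3L alone. Non-mobilized progenitors can also fail to expand without feeders and grow poorly on OP9-only stroma, so plate them directly on human bone marrow mesenchymal stromal cells (MSCs) for growth, with OP9-hDLL1 for the Notch signal that improves cDC1 output.

This varies between labs, so pilot it on healthy blood beside OP9 feeders. Expect only around 10,000 progenitors from 60 mL, and use your sorted cDC1 yield to decide how many visits to pool per patient.

- On arrival, separate PBMCs by Ficoll and freeze in 10% DMSO that evening. If necessary, hold heparinised blood overnight at room temperature, but treat all samples alike.
- At surgery, grow TILs from tumour fragments in 6,000 IU/mL IL-2 for three to five weeks, then freeze. Make lysate with five freeze-thaw cycles, and keep viable tumour digest as a target.
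- A day before seeding, plate 2,250 MSCs (irradiated at 16 Gy) and 750 OP9-hDLL1 (30 Gy) per round-bottom 96-well in IMDM with 10% FCS and 50 µM β-mercaptoethanol.
- On day 0, thaw PBMCs with DNase and bead-select CD34+ cells, saving the negative fraction. Sort CD3−CD19−CD34+c-KIT+ cells and seed 1,000 per well with FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Culture for two to three weeks, with weekly half changes including cytokines.
- Three days before the assay, thaw TILs into low-dose IL-2, withdrawing it for the last night to reduce background.
- The day before, sort live human CD45+ CD14− CD141+ CLEC9A+ cells, checking XCR1 since only some will have the full cDC1 phenotype. Load overnight with 50 to 100 µg/mL lysate, adding poly(I:C) and R848 after a few hours.
- Wash, then coculture at one DC per five to ten TILs overnight, reading IFN-γ ELISpot or CD137.

Include TILs alone, unloaded matured DCs, irrelevant lysate and HLA class I blockade. Check tumour reactivity in the TILs first, so a negative result is interpretable.

If yields disappoint, make monocyte-derived DCs from the saved fraction. They take about six days and are ideal for optimising the assay, though they aren't cDC1s. Directly sorted blood cDC1s avoid culture altogether, but typically give only thousands to low tens of thousands, enough for a few wells.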